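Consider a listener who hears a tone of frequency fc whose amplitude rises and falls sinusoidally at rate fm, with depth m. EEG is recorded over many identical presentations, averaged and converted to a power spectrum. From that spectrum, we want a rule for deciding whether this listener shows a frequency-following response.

Accept a response at the carrier or at either sideband, omitting frequencies on mains harmonics. To see why, expand the stimulus:

[1 + m cos(2πfm·t)] cos(2πfc·t) = cos(2πfc·t) + (m/2) cos[2π(fc − fm)t] + (m/2) cos[2π(fc + fm)t].

Neurons can follow each term. Their contributions sum at the scalp with frequency-dependent phases, so the carrier might cancel while a sideband survives, even in healthy hearing. Testing fc alone would miss this.

Under locally flat noise, one bin's power divided by the mean of M noise bins follows F(2, 2M). Testing all K retained frequencies at 0.05/K therefore caps false positives at 5%. Declare non-detection only when every one fails.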